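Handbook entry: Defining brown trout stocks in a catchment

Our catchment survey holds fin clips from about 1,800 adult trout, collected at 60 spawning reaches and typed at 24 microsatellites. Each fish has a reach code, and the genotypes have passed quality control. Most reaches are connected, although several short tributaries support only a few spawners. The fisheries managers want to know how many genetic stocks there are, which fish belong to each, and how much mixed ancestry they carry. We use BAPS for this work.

With well over a thousand fish in connected water, any tributary stock is likely to be a small, weakly differentiated part of a large sample. BAPS can miss such groups because the maximum number of clusters, K, also limits how finely its starting partition divides the fish. With a seemingly generous ceiling of 25, every replicate may agree on too few stocks.

1. Cluster groups of individuals first, using reaches as groups. Start with ten runs at K = 30. Arranging 60 reaches is a much easier search than arranging 1,800 fish.
2. Record the best log marginal likelihood (logML) as a benchmark. Every partition of reaches is also a partition of fish, so the individual-level optimum must score at least this well.
3. Cluster individuals, with replicates. Keep the fish, loci and likelihood model identical so that scores are comparable. Under a uniform prior, the odds of partition A over B are exp(logML_A − logML_B). A best score below the benchmark proves that the search missed the optimum.
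4. Raise K into the hundreds, for example 100, 300, 500 and 800. This is the change that matters most, because finer starts give small stocks a chance to emerge. Continue until logML matches or beats the benchmark and stops improving. A plateau below it is not convergence. These ceilings rest on limited experience, so follow your own scores.
5. If your version allows it, also start an individual-level search from the best reach partition, which preserves the groups already found.
6. Keep the highest-scoring partition and check whether both routes agree on membership. Only then estimate admixture, since it depends on those clusters.
7. Report all ceilings and the scores at both levels so that others can judge the search.

Heavily mixed reaches give a weak benchmark, in which case rely on raising K. Beating the benchmark does not prove a global optimum. Check small clusters for siblings before calling them stocks.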